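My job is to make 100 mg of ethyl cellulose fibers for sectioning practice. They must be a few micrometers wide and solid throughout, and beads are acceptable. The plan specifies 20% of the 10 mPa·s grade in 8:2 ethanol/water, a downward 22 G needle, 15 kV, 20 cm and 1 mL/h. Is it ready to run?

The feed is a conventional low value, and conventions can conceal a better operating range when a band of poor performance lies in between. This mixture has such a range. Past the instability around 10 mL/h, it steadies at 100–150 mL/h, probably because the tip no longer has time to dry, and output rises about a hundredfold.

Staying slow only costs me something if I could use that product, though. Fast-spun fibers are porous, and mine have to be solid. The slow feed gives solid, beaded fibers around 3.6 μm wide at about 0.2 g/h, which meets the request.

I'll run it as written, in the hood with the collector grounded, and allow a little over half an hour of spinning.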